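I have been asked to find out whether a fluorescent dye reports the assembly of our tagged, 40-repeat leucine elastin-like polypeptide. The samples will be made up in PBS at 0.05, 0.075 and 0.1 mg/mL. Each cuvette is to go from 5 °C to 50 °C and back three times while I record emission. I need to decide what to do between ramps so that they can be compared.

Repeated ramps are comparable only if the protein returns to solution between them, and for leucine elastin-like polypeptides that depends on length and concentration. A tagged 20-repeat version remains aggregated after heating and a short spell at 5 °C, leaving submicron particles even when dilute. The 40-repeat version also keeps particles, but at 0.5–1 mg/mL. Experience with these lingering aggregates is mixed across labs, so with either of those samples I would check for leftover protein in a cold pellet, and for particles by light scattering, before trusting a second ramp.

My samples have 40 repeats, and the strongest is 0.1 mg/mL. Between 0.05 and 0.1 mg/mL in PBS, this polypeptide redissolves at 5 °C. Cooling therefore gives me the fresh start I need, and sonication would add handling for no benefit. The cold baseline that I record before each ramp anyway will let me see the return for myself.

I will bring each cuvette fully back to 5 °C, let it equilibrate, and start the next ramp as planned.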